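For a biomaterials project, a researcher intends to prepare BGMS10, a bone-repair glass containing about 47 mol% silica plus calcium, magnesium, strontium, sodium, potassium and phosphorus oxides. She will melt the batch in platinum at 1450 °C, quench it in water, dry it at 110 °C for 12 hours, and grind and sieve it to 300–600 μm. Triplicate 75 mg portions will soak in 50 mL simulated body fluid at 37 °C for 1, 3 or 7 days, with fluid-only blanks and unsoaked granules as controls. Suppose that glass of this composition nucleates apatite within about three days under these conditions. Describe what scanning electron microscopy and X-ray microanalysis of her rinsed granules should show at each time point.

In simulated body fluid, a bioactive glass exchanges its modifier cations for protons and develops a hydrated, silica-rich surface. Amorphous calcium phosphate deposits on this layer and then crystallises into carbonated apatite.

Partial crystallisation during preparation could slow this sequence, but it would require the glass to spend appreciable time above its glass transition, at roughly 650 °C or more. Water quenching carries the melt through that range in seconds. Drying at 110 °C is hundreds of degrees too cool for the network to rearrange, and ordinary grinding simply fractures it. The granules should therefore be amorphous and react on the stated timescale.

The unsoaked controls should be angular, with smooth, conchoidal fracture faces and a little grinding debris. Their spectra should show strong silicon, oxygen and calcium signals, along with magnesium, strontium, sodium, potassium and a little phosphorus. The fluid-only blanks should remain free of precipitate.

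After 1 day, the surfaces should be slightly roughened, perhaps with fine cracks where the silica gel has dried and a few small calcium phosphate deposits. Silicon should still dominate, with the alkali signals reduced and phosphorus beginning to rise.

After 3 days, clusters of rounded apatite nodules should cover parts of the surface. These should give strong calcium and phosphorus peaks and weaker silicon, while the gaps between them remain silica-rich.

After 7 days, the nodules should have grown and merged into a cauliflower-like coating over much or most of each granule, often cracked by drying. Silicon should be weak except at cracks and thin patches. Calcium and phosphorus should dominate at an atomic ratio of roughly 1.5–1.7, with a little strontium and magnesium, consistent with a substituted apatite layer that has thickened steadily since about day 3.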